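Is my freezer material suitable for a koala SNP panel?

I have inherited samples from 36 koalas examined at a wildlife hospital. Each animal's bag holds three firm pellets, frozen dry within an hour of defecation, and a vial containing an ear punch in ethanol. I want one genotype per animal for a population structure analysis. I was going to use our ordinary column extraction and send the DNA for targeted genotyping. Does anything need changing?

Extract from the ear punches, and your ordinary workflow will do the job.

Sample handling becomes a serious concern when pellets are the only source of the animal's DNA. Host cells sit in a thin surface coating, and freezing pellets for later shaving can cost most of the loci. In that situation you would shake each fresh pellet in lysis buffer at collection and freeze the liquid. But every one of your bags contains tissue, which has koala cells throughout, so your genotypes do not depend on recovering that coating.

Cut off a piece of each punch with a clean blade, let the ethanol evaporate, digest with proteinase K and follow the column kit's tissue protocol. Include an extraction blank and a few duplicates. Measure the DNA by fluorometry and submit it at the provider's requested concentration. When the calls return, apply your normal missingness filter, check agreement between duplicates and proceed to the structure analysis.

There is no reason to collect again. The pellets can stay frozen for diet or microbiome work.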